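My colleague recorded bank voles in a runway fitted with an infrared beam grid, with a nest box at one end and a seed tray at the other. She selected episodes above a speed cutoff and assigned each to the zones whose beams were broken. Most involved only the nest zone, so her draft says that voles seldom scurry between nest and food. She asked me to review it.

Labeling episodes by the beams broken while speed is high is standard, but it discards the slower start and finish. A vole that ambles away from the seeds and rushes the last stretch home is scored as nest-only.

She should reopen the beam log, widen each episode by about one second in both directions, and reassign it to nest, tray, both or neither. She can check that margin by seeing when speed settles to baseline. The draft should show both classifications and base its claim about travel on the widened one.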